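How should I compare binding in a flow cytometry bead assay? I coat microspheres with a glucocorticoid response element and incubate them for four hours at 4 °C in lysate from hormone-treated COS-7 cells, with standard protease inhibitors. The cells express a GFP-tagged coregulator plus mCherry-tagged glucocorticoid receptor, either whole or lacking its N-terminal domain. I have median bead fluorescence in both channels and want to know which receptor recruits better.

Most people would divide GFP by mCherry, but that fails if the truncated receptor has largely degraded during incubation. Cold and standard inhibitors may leave proteasomes active. Include fresh MG-132 at 20 µg/mL throughout binding in every sample. Evidence for this is slim, so blot unwashed reactions before and after incubation, with and without it, to confirm that the proteins persist.

Use an element whose configuration supports recruitment. Then, at similar bead mCherry, compare bound/input GFP minus the coregulator-only ratio, since each receptor may alter coregulator expression.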